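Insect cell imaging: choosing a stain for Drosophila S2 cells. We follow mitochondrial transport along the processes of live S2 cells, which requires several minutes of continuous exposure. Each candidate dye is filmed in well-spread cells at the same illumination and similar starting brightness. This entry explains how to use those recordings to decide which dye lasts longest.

1. Keep original intensities, because framewise rescaling conceals fading.
2. Build a mitochondrial mask for every time point, using light smoothing and a recalculated Otsu threshold. This is essential because dye released by light damage can fluoresce in the endoplasmic reticulum (ER), propping up or even raising a whole-cell reading.
3. Review early, middle and late masks. Truncate the analysis once they follow ER or lose dim mitochondria, since later values mislead.
4. Subtract cell-free background from the unsmoothed mask and whole-cell means, divide each by its starting value, and plot both. Choose by time to 20% mitochondrial loss and final retention, as the whole-cell order may differ.
5. Divide mean cytoplasmic intensity outside a slightly dilated mask by the mitochondrial mean, both background-subtracted. An increase flags off-target staining.
6. Separately log when mitochondrial full width at half maximum increases by a quarter, because swelling indicates phototoxicity.
7. Try slightly different thresholds and examine cells carrying an ER marker. The procedure is unvalidated, and insect cells may leak differently from mammalian cells.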